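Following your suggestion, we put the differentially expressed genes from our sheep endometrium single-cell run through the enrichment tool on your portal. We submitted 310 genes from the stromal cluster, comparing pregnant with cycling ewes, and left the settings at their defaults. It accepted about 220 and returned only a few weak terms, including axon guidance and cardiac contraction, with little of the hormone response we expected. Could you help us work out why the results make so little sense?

My best bet is the default background. Enrichment tools usually compare against the whole genome, so ordinary stromal signalling and contractile genes can surface as axon guidance and cardiac contraction. Rerun using only the genes tested in that cluster as background, submitting upregulated and downregulated genes separately.

Losing 90 genes also matters. Check the species setting and read the rejected list. If it is mostly LOC numbers or sheep Ensembl IDs, convert both list and background to human orthologues, then try Hallmark and Reactome.

The quickest check is to look for ISG15, MX1 and RSAD2 in your list, since interferon tau can overshadow steroid responses in early pregnancy. If they are missing around days 14 to 18, check sample labels. If enrichment stays weak, pseudobulk by ewe and run GSEA on all ranked genes.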